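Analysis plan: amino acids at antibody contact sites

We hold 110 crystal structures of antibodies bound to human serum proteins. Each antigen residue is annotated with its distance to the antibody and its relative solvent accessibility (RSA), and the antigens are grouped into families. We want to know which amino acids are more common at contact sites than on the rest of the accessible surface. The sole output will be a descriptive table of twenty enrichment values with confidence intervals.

The reference set will be exposed residues outside the epitopes, as is customary.

Excluding buried residues is costly when a table is summed over spatial neighbourhoods to make a predictor that is judged on every residue. Much of that predictor's power comes from the difference between surface and core composition. Our output, however, describes differences within the accessible surface. Including the core would make amino acids look favoured by antibodies merely because they tend to lie on the outside.

We will calculate RSA on each biological assembly with the antibody removed, and apply one cutoff, fixed in advance at 5%, to both groups. Retained residues within 4 Å of the antibody will count as epitope. After down-weighting redundant sequences and adding pseudocounts, we will report log[p_epitope(a)/p_other surface(a)] for each amino acid a. Confidence intervals will come from resampling whole families.

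We expect modest enrichments, because epitopes resemble other surface fairly closely. Values near zero will be reported as they stand and will not prompt a change of reference set.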